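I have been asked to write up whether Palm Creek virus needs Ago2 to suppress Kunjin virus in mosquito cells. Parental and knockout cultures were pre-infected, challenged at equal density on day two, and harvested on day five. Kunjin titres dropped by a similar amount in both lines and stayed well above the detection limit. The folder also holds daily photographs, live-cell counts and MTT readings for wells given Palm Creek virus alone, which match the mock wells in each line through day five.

Before comparing genotypes, I need to know whether the knockout could have yielded less virus simply because it was sick. That happens when losing RNA interference lets the first virus become cytopathic. Injury can then stand in for a lost exclusion mechanism and make a necessary gene look dispensable, however carefully the wells were seeded.

The daily records settle this. They cover the first virus alone, in both lines, right up to harvest, and appearance, cell number and metabolism all track the mocks. I can therefore make the ordinary comparison without further experiments.

For each independent replicate, I will take log10(Kunjin-only titre / pre-infected titre). I will then estimate the difference between the lines with a confidence interval. The titres are comfortably measurable, so the assay floor is not making the two effects look alike.

If that interval rules out a meaningful loss of suppression, I will write that Ago2 is not required under these conditions over five days. The existing viability readings will go in the same figure.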